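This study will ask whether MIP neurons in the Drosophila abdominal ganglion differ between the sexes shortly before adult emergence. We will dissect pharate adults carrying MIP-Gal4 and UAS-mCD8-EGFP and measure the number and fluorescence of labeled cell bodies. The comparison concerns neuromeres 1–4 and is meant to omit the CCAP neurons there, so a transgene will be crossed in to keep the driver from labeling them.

The neurons to be omitted express bursicon as well as CCAP and MIP, which matters when choosing that transgene. In wandering third-instar larvae, the natural candidate, CCAP-Gal80, leaves part of their MIP-Gal4-driven EGFP signal behind. Burs-Gal80 and Pburs-Gal80 both eliminate it. Leftover label in our animals could make a sex difference in CCAP cells look like one in our targets. The bursicon lines' advantage has not been established in pharate adults, so Burs-Gal80 is our initial choice, to be validated as follows.

1. Generate males and females carrying the driver, the reporter and Burs-Gal80, along with controls of both sexes that lack Gal80.

2. Stage all four groups by the same external features that will be used in the main comparison. Larval preparations will not substitute for them.

3. Stain the ganglia together for EGFP and MIP, and hold the microscope settings constant. This antibody pair works in larvae, so use the controls to confirm that it identifies the relevant cells at this age and that the driver labels them.

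4. Examine neuromeres 1–4 individually in each sex. Accept the genotype when the CCAP neurons show MIP without EGFP in every one, and the target neurons remain labeled. Failure to find a cell does not count as suppression.

5. If label persists, put Pburs-Gal80 through the same validation before collecting data.

6. Draw the measurement region to exclude neuromeres 8–9. The CCAP/MIP neurons at that end lack bursicon in larvae, so we will not rely on either line to cover them.

7. With the images coded to conceal sex, count the labeled cell bodies and measure their background-subtracted fluorescence, treating each animal as one replicate.

We will begin with the Burs-Gal80 crosses and compare the sexes in the first bursicon genotype that satisfies step 4.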